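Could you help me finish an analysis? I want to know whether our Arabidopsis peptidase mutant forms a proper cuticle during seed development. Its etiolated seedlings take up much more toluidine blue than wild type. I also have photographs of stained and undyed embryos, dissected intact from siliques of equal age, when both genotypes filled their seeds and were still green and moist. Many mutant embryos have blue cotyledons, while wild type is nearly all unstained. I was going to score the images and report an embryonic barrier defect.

Your planned interpretation is sound. Trouble arises when an embryonic defect is inferred from seedlings alone, whose barrier may have failed after germination, or from embryos so young that wild type also admits dye. You stained embryos directly, with both genotypes fully expanded and not yet dry. Go ahead with the images you have.

1. Code the filenames so that you can score without knowing the genotype. Keep a record of the parent plant and staining batch where available.
2. Use the undyed photographs to establish the natural colour of the tissue. Decide what counts as blue, and apply that rule throughout.
3. Score every embryo as stained or unstained, then record the extent, using simple categories such as small patches, broad patches and most of the surface. Tally any malformed embryos separately.
4. For each genotype, divide the number stained by the number examined, and give both counts. Show the values for separate plants or batches so that readers can judge consistency. Do not be put off by pale mutant embryos, since a real defect may be visible in only around half.
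5. Summarize the seedlings in their own panel, again beside wild type. They provide supporting evidence that the leakage is also present after germination.
6. Choose representative photographs, including undyed controls. In the methods, give the silique age, embryo stage, stain composition, exposure time and rinses that you used.

You can then write that the mutant has increased toluidine blue permeability in fully expanded immature embryos and in etiolated seedlings, supporting a defect in the barrier formed during seed development. Keep the wording tied to permeability, because this is a visual assay with one hydrophilic dye and does not reveal how much cutin is present. You do not need cutin measurements or electron microscopy to make that claim.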